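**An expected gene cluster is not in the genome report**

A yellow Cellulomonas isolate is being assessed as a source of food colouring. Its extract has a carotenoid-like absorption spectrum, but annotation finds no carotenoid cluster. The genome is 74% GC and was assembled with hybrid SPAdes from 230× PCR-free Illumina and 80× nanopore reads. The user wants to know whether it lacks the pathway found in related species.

**Possible cause:** The assembler may have dropped the locus. It works outward from a short-read graph, which can be incomplete at extreme GC even without PCR. Searching those contigs again cannot recover omitted DNA.

**Remedy:**

1. Make a separate Canu assembly using only long reads. Subsample to verify that length and contiguity have settled.
2. Correct indels with Pilon and short reads. Expect little benefit if you have at least 40× R10.4 data.
3. Align the assemblies, disregard contamination and duplicated ends, and calculate (long-read length − hybrid length) / hybrid length. Inspect the gained regions for low Illumina depth alongside normal nanopore depth.
4. Annotate each, comparing clusters by nucleotide alignment and checking for split calls.
5. Map unassembled long reads to a relative with the pathway. Coverage along the whole cluster indicates that it is there.

**Reporting:** Absence requires negative results from both the long-read assembly and the raw reads. Anything less is "not detected in this assembly", with the assembler named.

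**Caution:** This fault does not appear in every lab, and its frequency is unknown. Confirm it through steps 3–5.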